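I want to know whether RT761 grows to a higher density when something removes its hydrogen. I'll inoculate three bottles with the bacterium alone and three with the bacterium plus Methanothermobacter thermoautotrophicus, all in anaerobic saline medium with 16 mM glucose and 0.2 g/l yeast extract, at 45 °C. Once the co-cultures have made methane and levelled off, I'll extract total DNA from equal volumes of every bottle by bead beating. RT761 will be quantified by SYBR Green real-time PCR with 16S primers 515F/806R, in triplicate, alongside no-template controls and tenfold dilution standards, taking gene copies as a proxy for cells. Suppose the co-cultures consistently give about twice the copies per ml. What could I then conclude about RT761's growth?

The interpretation depends on whose genes are counted. Primers 515F/806R target conserved 16S regions in both bacteria and archaea, including Methanothermobacter. Bead beating releases DNA from both partners, so the monocultures report RT761 alone, whereas the co-cultures report RT761 plus the methanogen.

The methanogen would only need to supply as many copies as RT761 to explain the entire doubling. Fermenting 16 mM glucose to acetate could release up to 64 mmol of hydrogen per litre, enough for 16 mmol of methane. At a rough yield of 1–3 g dry mass per mole of methane, this supports about 15–50 mg of methanogen per litre, on the order of 10⁸ cells per ml, each with multiple 16S copies. Even partial fermentation could therefore give a signal comparable to that of a modestly growing anaerobe. Methane formation confirms that the partner was active, and clean no-template controls and good standards would not expose its contribution, because it is a genuine 16S product.

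SYBR Green also detects primer dimers, but these should be negligible at such high template levels and would show in melt curves and blanks. Any DNA from the medium is common to both treatments and cannot reasonably explain the difference.

The result would show only that the co-cultures contain about twice as many total amplifiable 16S copies. Hydrogen removal may well help RT761, but these data cannot distinguish increased, unchanged or even reduced growth. The same extracts should be reassayed with RT761-specific primers or a specific probe, using matching standards and confirming that pure methanogen DNA gives no signal. An increase in that assay would support a higher RT761 density in co-culture, and headspace hydrogen measurements plus a monoculture with hydrogen removed by flushing would test whether hydrogen removal is the cause.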